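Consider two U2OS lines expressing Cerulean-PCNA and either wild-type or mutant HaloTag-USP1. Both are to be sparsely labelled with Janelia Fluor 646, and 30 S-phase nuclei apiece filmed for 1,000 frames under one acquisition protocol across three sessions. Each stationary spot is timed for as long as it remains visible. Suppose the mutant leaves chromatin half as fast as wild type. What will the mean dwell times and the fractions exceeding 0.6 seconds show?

A stationary spot reports a fluorescent molecule that stays in focus and moves little. Its track ends when USP1 leaves, but also when the dye bleaches or tracking fails. The observed disappearance rate is therefore approximately the dissociation rate plus a background loss rate.

Unequal bleaching could mimic a binding difference, but the lines share the dye, tag, compartment and acquisition protocol. A large, consistent bleaching difference across three sessions is unlikely. If the mutation had no effect on binding, the two dwell distributions should overlap.

Shared bleaching can still compress a real difference. Bleaching as fast as wild-type dissociation would reduce a twofold effect to about 1.3-fold, and hiding it would require faster loss still. JF646 is relatively photostable and ordinarily lasts for seconds or longer under dwell-time imaging, so modest compression is likelier for events around 0.6 seconds. An immobile H2B-Halo reference would quantify it.

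As a rough illustration, take dissociation rates of 2 and 1 per second, with background loss of 0.2 per second. Simple exponential survival gives mean dwell times of 0.45 and 0.83 seconds, with about 27% and 49% of events exceeding 0.6 seconds. Actual values will depend on the true rates and the minimum track length.

The mutant should therefore show both a longer mean dwell time and a larger fraction exceeding 0.6 seconds. The uncorrected mean will probably rise somewhat less than twofold, and the fraction need not double, but both should correctly indicate slower release from chromatin.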